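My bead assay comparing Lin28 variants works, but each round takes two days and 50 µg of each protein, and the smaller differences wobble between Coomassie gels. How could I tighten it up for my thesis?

I'd move the quantitative comparisons to fluorescence anisotropy and keep the bead assay as supporting evidence. Washing and staining both add variation, whereas anisotropy measures binding at equilibrium and gives full curves in an afternoon, typically from a few micrograms of each variant.

Order a fluorescein-labelled let-7 precursor loop containing both the cold shock domain and zinc knuckle sites. Use about 1 to 2 nM RNA in 20 µL wells of a black, low-binding 384-well plate, with 16 twofold protein dilutions from 2 µM and RNA-only wells. A reasonable starting buffer is 20 mM HEPES pH 7.5, 100 mM KCl, 1 mM magnesium chloride, 10 µM zinc chloride, 0.5 mM TCEP and 0.01% Tween 20. Leave out EDTA, which can strip the zinc. Read at 30 and 60 minutes to confirm equilibration.

Pilot it with wild type and your weakest variant. Lin28 can bind tightly enough to deplete the free protein, making different variants look alike. If the Kd is near or below the probe concentration, use a quadratic fit and lower the RNA or raise the salt. Check that the A260/A280 of each prep is around 0.6, too, because co-purifying bacterial RNA changes the active fraction and could explain some of your wobble.

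For the thesis, run three independent titrations, ideally spanning two protein preps, with wild type on every plate. Report each Kd and its fold change from wild type with confidence intervals. Differences below twofold need particular care because concentration errors can produce them.

Without a polarization reader, use a fluorescent gel shift, which is also better for seeing whether several Lin28 molecules bind each RNA. If you only have a few comparisons left, scaling down the beads may be quicker. Work below saturation, time the washes identically, and quantify bound protein against input on the same gel using a fluorescent stain.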